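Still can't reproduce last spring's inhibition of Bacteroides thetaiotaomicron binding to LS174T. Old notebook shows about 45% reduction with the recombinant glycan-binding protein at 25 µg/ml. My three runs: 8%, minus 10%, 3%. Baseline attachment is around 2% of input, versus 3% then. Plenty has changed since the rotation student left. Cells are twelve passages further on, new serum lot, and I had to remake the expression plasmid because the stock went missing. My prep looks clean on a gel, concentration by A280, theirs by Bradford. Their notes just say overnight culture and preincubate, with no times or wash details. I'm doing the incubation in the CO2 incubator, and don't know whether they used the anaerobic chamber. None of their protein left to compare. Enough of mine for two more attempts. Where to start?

Start by checking that your remade protein is active, since a clean gel doesn't show that. Your similar baseline makes a major change in the cells less likely.

1. Sequence the plasmid and compare boundaries, signal peptide removal and tag position with any old records. Ask the student about these, and about what was preincubated.

2. Run a Bradford against BSA on your prep. It can disagree with A280 by twofold or more, so you may be underdosing.

3. Spend a few micrograms testing binding to fixed LS174T cells or mucin, detected through the tag, with an unrelated tagged protein as control. If it doesn't bind, sort out the prep first. Test intact bacteria too, especially if your construct is longer than theirs. It's a less likely cause, but a protein that binds both could tether bacteria to cells and mask inhibition. If yours binds both, run it alongside a truncated version verified to bind only the cells.

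4. If it binds the cells, use attempt one for 25 and 100 µg/ml by Bradford, plus matched buffer. Preincubate the cells for an hour, then compare leaving the protein in with washing it out. Include a small anaerobic arm, and keep the bacterial medium and harvest time fixed, since both affect surface glycan-binding proteins.

5. Use attempt two to confirm the best condition or, if nothing worked, to try earlier-passage cells, with the old serum if available. Thaw those now.

If active protein still doesn't inhibit, check how many independent experiments supported that 45% before making more.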